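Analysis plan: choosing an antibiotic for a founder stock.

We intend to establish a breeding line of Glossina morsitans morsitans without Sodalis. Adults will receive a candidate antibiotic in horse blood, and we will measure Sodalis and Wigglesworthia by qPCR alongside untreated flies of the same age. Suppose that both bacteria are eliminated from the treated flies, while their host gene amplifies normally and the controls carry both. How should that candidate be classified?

We will classify it as unsuitable on the qPCR evidence alone. For each fly, we will divide Wigglesworthia genome copies by host genome copies and compare the ratio with that of the controls. Normal host amplification shows that the extracts are usable, and the signal in untreated flies shows that the symbiont assay works.

Breeding records become essential when a treatment is about to be accepted because Wigglesworthia looks normal. Streptozotocin at 2.5–20 µg/ml of blood, for example, leaves its density intact yet atrophies the ovaries and ends larval deposition after the first cycle. That is why streptozotocin is fed at 0.5 µg/ml, with larvae counted through at least the second cycle.

In the outcome considered here, however, Wigglesworthia is gone. Tsetse need this symbiont to reproduce, and qPCR is the right way to detect its loss. Further weeks of larval counts would not change the decision. We will reject the candidate without a breeding test and record loss of Wigglesworthia as the reason.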